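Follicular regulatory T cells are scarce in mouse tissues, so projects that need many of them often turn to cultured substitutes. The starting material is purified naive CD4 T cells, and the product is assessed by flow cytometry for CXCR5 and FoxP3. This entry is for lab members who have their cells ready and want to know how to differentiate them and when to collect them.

1. Coat flat-bottom 96-well plates with 2 µg/mL each of anti-CD3 and anti-CD28 to activate the cells. Keep to 4×10⁴ cells in 200 µL complete RPMI, as density probably affects their IL-2 supply.
2. Include TGF-β from the outset, titrating from 5 ng/mL. It induces both markers, but a day's delay yields FoxP3 with hardly any CXCR5.
3. Include anti-IFN-γ and anti-IL-4, starting at 10 µg/mL each, to limit Th1 and Th2 differentiation.
4. Above all, add nothing further. Supplementary IL-2 favours ordinary Tregs, and anti-IL-2 favours CXCR5+ cells without FoxP3. IL-6 with IL-21 seems a natural follicular stimulus, yet it nearly eliminates FoxP3 here. Its usefulness for Tregs taken from immunised mice does not carry over.
5. Collect from the original wells on day 3.5, because CXCR5 lags behind FoxP3. Anticipate about two double-positive cells in five. Run a pilot, as the supporting evidence is from one laboratory's mouse work.
6. Confirm intracellular FoxP3 and suppression of Tfh-driven IgG1 switching, because reporter fluorescence proves neither protein nor function.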